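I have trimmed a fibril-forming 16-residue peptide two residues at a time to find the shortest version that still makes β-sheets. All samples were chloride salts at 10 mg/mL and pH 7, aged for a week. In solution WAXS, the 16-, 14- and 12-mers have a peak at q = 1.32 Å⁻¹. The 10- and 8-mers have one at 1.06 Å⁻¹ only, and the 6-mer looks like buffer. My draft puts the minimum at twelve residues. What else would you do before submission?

I would reopen the question of the minimum, which could be eight residues. Using d = 2π/q, the peak moves from 4.8 to 5.9 Å. Strands can stay hydrogen bonded in a lattice that produces no 4.8 Å reflection, and 5.9 Å may be a sheet-stacking repeat, even though 8–12 Å is more typical.

Your priority is amide I infrared spectroscopy on all six peptides in D₂O. Confirm that no trifluoroacetate remains, and reproduce the chloride form, concentration, acidity and week of aging. Look for a strong, narrow band close to 1620 cm⁻¹.

Next, collect cryo-electron micrographs and small-angle curves. Fit any fibrils as elliptical cylinders and compare their cross-sectional areas, πab, where a and b are the semiaxes. Larger areas or bundling in the 10- and 8-mers would support altered packing.

Report the shortest tested peptide that has both the infrared band and fibrils. Offer stacking only as a suggestion, since it is inferred by analogy and needs aligned-sample diffraction. Until these results arrive, write that packing changes below twelve residues and that β-sheets are not excluded.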